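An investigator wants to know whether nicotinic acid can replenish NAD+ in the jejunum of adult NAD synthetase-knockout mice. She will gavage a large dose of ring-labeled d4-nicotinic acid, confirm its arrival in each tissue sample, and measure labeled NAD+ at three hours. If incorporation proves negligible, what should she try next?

Poor absorption is the natural suspect, but her tissue measurements will already have dealt with that. The weakness is that she has borrowed a signature from one route to judge a system that must use another. Activity that takes a different form then reads as none. In worms, likewise, the regulator DAF-16 can sustain a sensory mutant's long life without inducing its two standard indicator genes, for reasons unknown.

Her borrowed signature is ring retention, which belongs to the blocked pathway. Trusting it would lead her to abandon a precursor that can lift intestinal NAD+ nearly to the level in dosed wild types.

That extra NAD+ is unlabeled, probably because BST1 exchanges the tagged base of nicotinic acid riboside (NAR) for endogenous nicotinamide, forming nicotinamide riboside (NR). She should therefore compare dosed and vehicle-treated knockouts, quantifying M+0 through M+4 per milligram of tissue. A higher total establishes that the pool expanded. If M+0 accounts for the gain, and the same extracts contain more labeled NAR and unlabeled NR, she has evidence for the exchange route.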